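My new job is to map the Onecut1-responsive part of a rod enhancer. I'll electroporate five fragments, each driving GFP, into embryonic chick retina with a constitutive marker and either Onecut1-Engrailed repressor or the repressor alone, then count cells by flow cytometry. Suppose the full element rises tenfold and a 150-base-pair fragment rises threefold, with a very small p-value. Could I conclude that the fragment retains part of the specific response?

That conclusion assumes that a fragment with no specific response would show no change. But when a manipulation affects cells broadly, even an irrelevant readout can move, and the true point of comparison is however far that readout goes. A small p-value can't tell me which kind of movement I have.

This fusion can raise enhancers unrelated to photoreceptors about 2- to 4-fold over the repressor alone. The reason is unsettled, though nonspecific activation or increased differentiation might explain it. My threefold fragment could thus have lost the entire specific response while remaining a working enhancer. I'd then spend months mutating the wrong 150 base pairs.

I need an unrelated enhancer alongside the deletion series, and a bipolar-cell one in the same backbone would do, once I've confirmed countable signal at harvest. Enhancerless vector won't serve, because it can remain almost blank under both effectors. I'll give the reference and every fragment both treatments, using about four retinas per condition in each of two experiments, and divide each fragment's fold change by the reference's. I can claim a retained response only if the fragment rises significantly and that quotient is clearly above 1 in both. If the two match, I'll record the fragment as indistinguishable from background, which leaves a modest real response possible but unproven.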